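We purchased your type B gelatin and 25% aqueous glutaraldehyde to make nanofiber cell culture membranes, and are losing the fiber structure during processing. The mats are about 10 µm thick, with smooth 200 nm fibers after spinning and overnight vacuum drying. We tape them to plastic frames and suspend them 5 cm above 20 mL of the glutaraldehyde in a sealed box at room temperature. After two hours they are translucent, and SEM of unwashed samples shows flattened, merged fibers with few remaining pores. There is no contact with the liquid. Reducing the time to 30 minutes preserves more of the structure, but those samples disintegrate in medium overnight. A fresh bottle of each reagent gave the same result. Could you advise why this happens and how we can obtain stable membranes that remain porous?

Water vapor is almost certainly responsible. Your solution brings the box near saturation, so the gelatin swells and fuses before it crosslinks. We suggest these options, in order:

- Spin the gelatin onto about 175 µm of polyvinylpyrrolidone (PVP) fibers (1.3 MDa, 10% w/v in ethanol). Keep the stack dry, then give it 90 minutes over your 25% solution. The PVP collapses into a film, apparently absorbing moisture while the gelatin stays fibrous. Mount it, then dissolve the PVP in water. The benefit is uncertain, so include an unbacked control.
- Immerse framed, dry, unbacked mats overnight in 0.5% glutaraldehyde (your stock diluted 1:50 in absolute ethanol), which limits swelling.
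- To use vapor without a backing, stabilize the mats first at 140 °C under vacuum for 48 hours on heatproof frames, then try 2, 6 and 24 hour exposures.
- If fusion persists, use 50 mM EDC and 20 mM NHS in 95% ethanol overnight.

To confirm, suspend a scrap over plain water and look for the same collapse.

Handle glutaraldehyde in a hood, quench with 0.1 M glycine for an hour, and wash thoroughly. Test overnight in medium at 37 °C, then critical point dry for SEM, since air drying also closes pores.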